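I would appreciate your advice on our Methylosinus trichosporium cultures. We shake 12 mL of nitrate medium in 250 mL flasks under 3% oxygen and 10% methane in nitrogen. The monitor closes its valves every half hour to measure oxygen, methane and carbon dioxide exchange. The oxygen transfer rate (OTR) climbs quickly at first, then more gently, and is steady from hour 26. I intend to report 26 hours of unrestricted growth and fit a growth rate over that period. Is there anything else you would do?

Unrestricted growth probably ended hours earlier. At 3% oxygen, OTR tends to round slowly into its ceiling. Headspace oxygen drops during closures and as respiration builds, reducing the driving force. That is a likely contributor, although evidence is limited and oxygen affinity may matter too.

Start by plotting ln(OTR) against time. Fit just the linear section and report its end as the onset of restriction. Your proposed window would underestimate the growth rate.

Next, inspect the raw oxygen record for dips and baseline decline. The fractional dip should be about OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume), though a small value does not exclude rounding.

Then run 6, 12 and 24 mL. Oxygen limitation predicts earlier slowing and lower plateaus with increasing volume, each near a seventh of its capacity in air. Check that methane uptake stays well under its transfer capacity and whether oxygen consumed per methane climbs towards 2. Nitrate exhaustion can look similar, so double the nitrate in one pair and see whether the bend moves.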